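Which diluent makes platelets respond more strongly? With the activator TRAP, calcium-containing saline beats plain saline once citrated blood has rested. Minutes after collection, the order apparently reverses. Nobody knows why, but the winner depends on the waiting time.

Software for assembling RNA sequences has a similar problem. Gentle cleaning of the data suits Trinity but handicaps SOAPdenovo-Trans, probably through leftover errors. With no mechanism in common, both cases show that a result at one setting needn't hold at another.

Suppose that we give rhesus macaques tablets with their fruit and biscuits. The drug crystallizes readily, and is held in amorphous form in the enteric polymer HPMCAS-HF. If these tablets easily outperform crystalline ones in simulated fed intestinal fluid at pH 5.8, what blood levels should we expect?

The tablets are the contestants, and acidity replaces waiting time or cleaning. This polymer can release well at pH 5.8 but poorly at 5.0–5.5, where the trapped drug probably crystallizes. Fed cynomolgus monkeys reportedly reach that range, so the test may overpromise. For their rhesus relatives, this is a suspicion that depends on their own intestinal pH.

Withhold the forecast until you have established that range and tested across it. Start at pH 5.0, 5.5, 5.8 and 6.0, for five hours, loading at least twice crystalline solubility. Poor acidic release with crystals in the residue warns of lower, much later blood levels. Check by dosing both tablets fed and fasted, and sampling to 48 hours.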